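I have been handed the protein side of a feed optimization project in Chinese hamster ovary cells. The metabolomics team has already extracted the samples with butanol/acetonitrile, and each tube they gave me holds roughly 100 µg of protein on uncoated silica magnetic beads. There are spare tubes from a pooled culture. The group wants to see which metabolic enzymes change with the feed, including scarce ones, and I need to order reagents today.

Scarce enzymes call for depth, so my biggest decision is how to get peptides off these aggregates. Habit says ordinary trypsin on the bench overnight, but that could forfeit a fifth or more of the identifications available with heat-stable rapid trypsin. I might never notice, either. The slow digest can look better on missed cleavages, since unrecovered protein contributes nothing to that figure.

I will order the rapid enzyme and its buffer. Each tube gets 100 µL of buffer containing 5 mM TCEP and 20 mM chloroacetamide. I could economize with 4 µg of enzyme for an hour, but for maximum depth I will use 10 µg for 40 minutes, shaking at 1,000 rpm and 60 °C. Afterward I will pull off the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt it.

I cannot be sure the gain carries over to our cells, and the mechanism is unsettled. Four pooled spares will therefore go through each protocol first. I will choose on proteins, peptides, sequence coverage and replicate agreement.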